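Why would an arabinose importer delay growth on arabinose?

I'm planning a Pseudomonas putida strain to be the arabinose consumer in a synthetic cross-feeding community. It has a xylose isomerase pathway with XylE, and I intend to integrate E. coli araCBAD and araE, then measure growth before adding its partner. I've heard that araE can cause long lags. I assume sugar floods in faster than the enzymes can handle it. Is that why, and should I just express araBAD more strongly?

Flooding is possible, but I wouldn't design around it. The stronger suspect is overproduction of the AraE protein itself when arabinose induces it, in which case extra enzymes might do nothing for you. A long lag would fit either account.

The effect is clearer than its mechanism. In P. taiwanensis with a xylose setup like yours, araE causes long lags that vary among clones, even from a single copy with its native promoter. Cells given only araCBAD start promptly, because they already take up enough arabinose. Different groups get different results, though, and P. putida may not follow its relative, so check your strain this way:

1. Integrate araC and araBAD with their normal regulation, excluding both araE and its promoter. This is your default strain.
2. Make a matched version that includes araE, and keep at least two independent clones of each. Freeze them before they meet arabinose.
3. Grow them side by side as monocultures at the arabinose concentration the community will receive. Healthy growth on glucose won't tell you whether the problem is present.
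4. Follow them for up to a week, extracting lag and growth rate separately. Look especially for late, staggered starts.
5. If a culture takes off late, isolate colonies and test them again. Sequence fast growers from independent cultures, then introduce the candidate change into the unevolved parent to confirm it. One batch is enough to select cells with broken araE.
6. If the version without araE also grows badly, examine enzyme activity before blaming transport. If uptake really is the bottleneck, a range of low araE expression levels could perhaps help.

For your community, leave araBAD expression as it is and use the araCBAD strain, unless the araE clones earn their place in that comparison.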